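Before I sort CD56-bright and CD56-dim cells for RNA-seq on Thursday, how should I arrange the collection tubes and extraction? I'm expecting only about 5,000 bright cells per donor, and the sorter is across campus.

I'd sort straight into lysis buffer and freeze at the sorter, so the walk back doesn't matter.

- Prepare labelled 1.5 mL low-bind tubes containing 350 µL RLT Plus with 1% fresh β-mercaptoethanol, one per subset per donor, plus spares.
- Collect 5,000 of each subset so that inputs match, with extra dim cells in a separate tube for practice extractions.
- Use a 100 µm nozzle and purity mode, and check that the stream hits the liquid. Your cells will add only about 15 to 20 µL.
- Keep waiting cells on ice. After each sort, immediately vortex for 30 seconds, spin briefly and freeze on dry ice, then store at −80°C.
- Extract with RNeasy Plus Micro, keeping each donor's pair in the same batch, and elute in 14 µL.

Expect a few nanograms at most, so skip the NanoDrop, check quality on a Bioanalyzer Pico chip and use a low-input library kit such as SMART-Seq.

If yields are nearer 1,000 cells, sorting a few hundred directly into the library kit's lysis buffer avoids column losses, but arrange that with your sequencing facility before Thursday. TRIzol LS is better if you expect large sort volumes.

Take one tube of ordinary buffer too, and sort some spare dim cells into it for a purity check, since you can't reanalyse lysates.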